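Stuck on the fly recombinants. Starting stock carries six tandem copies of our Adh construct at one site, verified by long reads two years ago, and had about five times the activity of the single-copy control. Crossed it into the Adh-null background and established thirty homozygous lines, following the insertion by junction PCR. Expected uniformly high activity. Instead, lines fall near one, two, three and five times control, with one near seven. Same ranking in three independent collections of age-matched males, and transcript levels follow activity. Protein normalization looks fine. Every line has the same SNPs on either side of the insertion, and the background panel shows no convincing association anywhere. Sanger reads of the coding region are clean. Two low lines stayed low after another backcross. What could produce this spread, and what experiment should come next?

The array has probably changed copy number through unequal recombination between repeats. That produces both losses and gains, explaining the stepped, heritable activities and the line above the starting level. Junction PCR and Sanger reads would look the same regardless of copy number. Flanking SNPs would also stay unchanged after exchange between sister chromatids or identical homologs, and much of the variation may have accumulated in the stock over those two years.

1. Run ddPCR or genomic qPCR on all thirty lines, calibrated to your single-copy control. Use a construct-specific amplicon, since the null allele may retain Adh sequence. I would expect activity to follow copy number, with roughly eight copies in the highest line.

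2. Include about twenty individual flies from the starting stock, plus the old DNA if available, to see whether the variation predates your crosses. Pooling would hide it.

3. Confirm low, middle and high lines with spanning long reads or a Southern blot using enzymes that cut outside the array.

If every line still has six intact copies, repeat-induced silencing is next, so test whether a Su(var)205 mutation restores expression in low lines.

Otherwise, rebuild stocks from verified single pairs and recheck them before major experiments. Keep the variants, which give you a useful dosage series at one insertion site.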